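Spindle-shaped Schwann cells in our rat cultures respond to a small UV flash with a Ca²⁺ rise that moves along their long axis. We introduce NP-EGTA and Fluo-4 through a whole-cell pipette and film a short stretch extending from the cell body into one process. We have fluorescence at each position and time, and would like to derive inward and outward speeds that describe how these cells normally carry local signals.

Begin with what generates the movie. The excess free Ca²⁺ concentration c roughly obeys

∂c/∂t = D∂²c/∂x² + S − R − kB(x,t)c.

Here D is the diffusion coefficient, S is release by light or stores, R is native buffering and removal, and k is the rate constant for binding to free cage B.

A whole-cell pipette changes two terms. It alters R through washout, and it sustains B near its tip by supplying unphotolyzed NP-EGTA. Approaching signals therefore probably meet a persistent sink, so even a symmetric cell can give unequal speeds. Slowing can be severalfold, and knowing the pipette concentration does not undo it. To measure the cell's own behavior, remove the reservoir by loading membrane-permeant esters and leaving the cell unpatched.

1. Dissolve NP-EGTA AM and Fluo-4 AM separately at 4 mM in DMSO. At the time of use, bring each to 20 µM in DMEM containing 250 µM sulfinpyrazone, which slows dye export.
2. Load for 40 minutes at 37°C, give three L-15 rinses, and film at once at room temperature, confocally if neighbors contribute light.
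3. Aim a roughly 5 µm UV spot at either end of the stretch. Try 5 ms first, adding time only until the other end responds detectably.
4. Compute (F − F₀)/F₀, where F₀ is each pixel's mean before the flash, and map it over position and time.
5. Find each position's half-rise time t½. Fitting x = vt½ + b gives the apparent speed v.

Because B is now unknown and still adds buffering, compare directions using similar amplitudes from the same batch. Plateaus that broaden with amplitude suggest saturation and require less UV. A delayed maximum away from the spot suggests that stores contribute to S.

The sink remains a hypothesis, and this recipe comes from young cochlear tissue. Check that your cells tolerate it, load more gently if necessary, and retest any asymmetry without the pipette.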